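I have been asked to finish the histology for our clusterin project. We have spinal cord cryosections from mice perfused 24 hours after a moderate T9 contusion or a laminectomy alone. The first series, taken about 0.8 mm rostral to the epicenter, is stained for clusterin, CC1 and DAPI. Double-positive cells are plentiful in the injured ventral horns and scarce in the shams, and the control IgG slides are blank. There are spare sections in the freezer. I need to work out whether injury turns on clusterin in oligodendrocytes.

The natural first move is to call every CC1-positive cell an oligodendrocyte and compare the percentage carrying clusterin between groups. I can't rely on that here, because by 24 hours after contusion, grey matter neurons near the lesion can become CC1-positive. My double-positive cells may be neurons.

Our controls don't help. The neuronal labelling appears only after injury, so the shams would look right regardless, and blank IgG says nothing about which cells CC1 binds.

If a fraction f of CC1-positive cells are neurons, my observed rate is f × N + (1 − f) × O, where N and O are the clusterin-positive rates in those neurons and in true oligodendrocytes. That can rise while O stays fixed. The evidence for this labelling is thin and qualitative, so I have to measure f myself.

1. I will outline grey and white matter separately, matching distance from the epicenter across animals.
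2. I will stain spare sections for CC1, clusterin and NeuN, and estimate f from CC1 and NeuN overlap within individual cells, comparing injured mice with shams.
3. I will look for large cell bodies with large, pale nuclei. Injury can weaken NeuN, so a negative cell could still be a neuron.
4. I will stain another series for CC1, clusterin and SOX10, and accept a grey matter cell as an oligodendrocyte only if it has both CC1 and a SOX10-positive nucleus. This step matters most.
5. I will recalculate clusterin positivity per mouse, separately for confirmed oligodendrocytes and neurons, and see whether the increase survives.

CC1 remains usable in injured white matter, which gives me a more reliable test of oligodendrocyte expression, although it cannot identify the ventral horn cells. Until the new stains are done, I will report clusterin in grey matter cells of unresolved identity that may be neurons. I won't even write "consistent with oligodendrocytes".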